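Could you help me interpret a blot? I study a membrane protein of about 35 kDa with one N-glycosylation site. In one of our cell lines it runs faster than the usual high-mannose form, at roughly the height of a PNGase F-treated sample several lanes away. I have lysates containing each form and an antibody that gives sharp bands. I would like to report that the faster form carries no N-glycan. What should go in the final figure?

Your figure needs to show whether this gel can tell one sugar from none, because a heavily trimmed protein would also run near that position.

Split the high-mannose lysate into untreated, Endo H and PNGase F portions, and digest completely. Endo H leaves one GlcNAc, while PNGase F removes the whole glycan. Although the products differ by only 0.2 kDa, the Endo H band can sit visibly higher, since migration also reflects shape, charge and SDS binding.

Load untreated, Endo H, PNGase F and your faster form in that order, aiming for thin, equally intense bands. Examine the two digests first. If they separate reproducibly, alignment of your form with the PNGase F product supports absence of glycan, while a slightly higher position suggests remaining sugar. If they merge, this blot cannot decide. Evidence for such fine resolution is limited, so that check is essential.

Also treat the faster form with PNGase F. A drop confirms N-glycan, but an unchanged band is inconclusive, partly because lone GlcNAc resists the enzyme.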